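How can a test work perfectly on its controls and still give the wrong total? Consider the bridges linking germ cells in a fetal mouse ovary. Staining for the protein TEX14 shows mature bridges well, but many new ones have yet to acquire it. An early ovary therefore looks less connected than it is.

Or consider detecting galactose at the tips of sugar chains by clipping it off with a bovine enzyme. Standard chains respond, but certain fish egg chains, tipped with two galactoses in a row, don't, and their galactose goes unreported. Each control represents one form of the target, while the specimen contains others.

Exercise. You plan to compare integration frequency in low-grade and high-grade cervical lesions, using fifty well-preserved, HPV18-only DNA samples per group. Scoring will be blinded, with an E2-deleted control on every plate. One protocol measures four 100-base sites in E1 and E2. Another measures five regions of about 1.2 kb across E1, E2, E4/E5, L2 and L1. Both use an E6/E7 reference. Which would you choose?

Solution. The control vouches for just one of many possible disruptions, and forms that an assay can't recognise are silently counted as negatives. The E2-deleted control is the mature bridge or standard sugar chain. Integrants broken between the four sites, or beyond them, are the forms that escape. The first protocol would underestimate both frequencies. If breakpoint positions differed between grades, it could distort the comparison too, much as age distorts the bridge count.

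Choose the second protocol, because signal is lost only where damage interrupts an amplicon, and scattered short sites leave most of the genome unwatched. Keep gaps small and all six products similar in length, so that fragmentation doesn't imitate integration. Calculate each tile's ratio to E6/E7 and keep the minimum. Provisionally score above 0.9 as presumed episomal, 0.1–0.9 as mixed, and below 0.1 as integrated, lowering the upper boundary if intact controls fall beneath it.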